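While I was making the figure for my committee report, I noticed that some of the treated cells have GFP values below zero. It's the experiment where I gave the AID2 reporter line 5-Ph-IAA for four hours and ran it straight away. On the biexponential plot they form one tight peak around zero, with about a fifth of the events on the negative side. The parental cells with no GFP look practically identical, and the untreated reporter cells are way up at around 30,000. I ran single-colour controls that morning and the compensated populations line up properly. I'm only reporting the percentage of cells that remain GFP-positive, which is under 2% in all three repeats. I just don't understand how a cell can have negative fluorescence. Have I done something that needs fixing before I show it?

No, nothing needs fixing. Your treated cells look like the parental cells, which is what excellent degradation should give.

The cells aren't emitting negative light. The cytometer subtracts an electronic baseline, and compensation subtracts estimated spillover from other colours. Both involve noise, so when the true signal is close to zero, some events land just below it. A tight peak with a fifth of events negative is normal, and your single-colour controls support the compensation.

Keep the biexponential axis and all the negative events, since removing them would inflate your GFP-positive percentage. Show parental, untreated and treated cells with the same scale and gate. For the legend, you could write, "Values below zero reflect measurement noise after baseline subtraction and compensation."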